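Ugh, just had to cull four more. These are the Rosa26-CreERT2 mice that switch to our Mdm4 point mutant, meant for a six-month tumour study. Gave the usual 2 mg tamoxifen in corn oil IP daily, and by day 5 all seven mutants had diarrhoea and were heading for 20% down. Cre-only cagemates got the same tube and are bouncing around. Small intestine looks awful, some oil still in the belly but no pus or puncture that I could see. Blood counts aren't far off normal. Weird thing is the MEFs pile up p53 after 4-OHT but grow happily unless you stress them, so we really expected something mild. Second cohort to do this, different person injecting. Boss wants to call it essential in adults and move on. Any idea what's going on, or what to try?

Sorry, that's a rotten day. My bet is the IP route. Tamoxifen in oil in the belly probably stresses the gut, and the mutant turns that into lethal p53-driven crypt loss, much as your MEFs only struggle when stressed. Cre-only mice can't test that interaction, so "essential" is premature. Subcutaneous dosing can spare the gut with comparable recombination, though you'll need to check that for your allele.

The alternatives are that systemic tamoxifen or active Cre supplies the stress, that crypts really need that Mdm4 function, or that the switched allele is accidentally null or poorly expressed. Bad injections don't fit.

1. Stop the IP dosing and agree a subcutaneous pilot with your vet, covered by your protocol, using about three mutants per time point plus Cre-only controls. Keep the same schedule and 2 mg dose (100 µl of 20 mg/ml), rotating sites over the back and checking for leakage. Give mash, weigh daily and pause at diarrhoea or 10% loss. Fallbacks are tamoxifen chow (400 mg/kg diet) or three 1 mg gavages spaced three or four days apart.
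2. Measure recombination in gut and your tumour tissues after one and four weeks, alongside any saved IP tissue. Healthy mice with a well-switched gut rule out essentiality, whereas survivors with unswitched crypts prove nothing.
3. Stain any saved intestine for p53, p21 and cleaved caspase 3 to check the mechanism.
4. Check the Mdm4 transcript and protein in switched MEFs to exclude an accidental null.

If the pilot works, rest the cohort for a month before any tumour challenge. If disease tracks recombination however you induce, your boss may be right about the gut, and a tissue-specific driver or marrow chimeras could still deliver the study.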